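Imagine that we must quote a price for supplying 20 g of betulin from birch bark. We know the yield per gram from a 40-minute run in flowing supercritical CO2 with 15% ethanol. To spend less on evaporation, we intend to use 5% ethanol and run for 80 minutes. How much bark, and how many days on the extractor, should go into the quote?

Both figures depend on a yield you haven't measured. With plant material, less ethanol can lower the level at which extraction plateaus, so you cannot count on those extra minutes. Results differ between labs, so check this bark. Assay timed fractions throughout the 80 minutes at 5%, and plot the running total per gram. A curve still climbing lets you price the late betulin against time and solvent, whereas a low, flat one sends you back to 15%. Then divide 20 g by your chosen setting's measured yield, and quote for that much bark and the runs it fills.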